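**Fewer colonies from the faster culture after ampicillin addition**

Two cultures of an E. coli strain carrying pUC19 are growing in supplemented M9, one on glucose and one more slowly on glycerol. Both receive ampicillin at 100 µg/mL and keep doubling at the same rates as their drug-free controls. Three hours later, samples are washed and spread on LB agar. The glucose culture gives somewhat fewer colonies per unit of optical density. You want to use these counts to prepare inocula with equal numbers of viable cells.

Use the plate counts as they stand. Rich agar becomes misleading when a β-lactam has been killing susceptible cells and leaves survivors with damaged walls. Those survivors, especially from fast minimal-medium cultures, may recover only in liquid, and they call for a most probable number count in their own medium.

Here, pUC19 supplies a β-lactamase that destroys ampicillin, and both cultures grew as fast as their controls. You are counting resistant, normally dividing cells, so liquid recovery is unnecessary. A modest difference in colonies per unit of optical density is expected because faster-growing E. coli cells are larger, and fewer of them produce the same turbidity.

Select plates bearing about 30 to 300 colonies. Multiply the mean count by the dilution factor and divide by the milliliters plated to obtain CFU/mL. Divide this by the optical density at sampling to get a separate conversion for each medium. When preparing inocula from cultures at the same growth stage, measure their optical density, convert it to CFU/mL, and divide the desired cell number by that concentration to find the volume.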